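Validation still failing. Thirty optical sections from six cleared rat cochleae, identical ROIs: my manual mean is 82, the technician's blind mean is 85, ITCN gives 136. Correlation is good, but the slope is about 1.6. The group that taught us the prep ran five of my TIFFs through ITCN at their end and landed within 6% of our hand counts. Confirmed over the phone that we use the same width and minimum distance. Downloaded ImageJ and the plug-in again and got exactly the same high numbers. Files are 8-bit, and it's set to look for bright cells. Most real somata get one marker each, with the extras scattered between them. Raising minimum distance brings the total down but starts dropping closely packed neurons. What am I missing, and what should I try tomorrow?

My best bet is that you and the other group have different versions of ITCN. The one from the Center for Bio-Image Informatics at UC Santa Barbara lets you set a detection threshold, while the one on the official ImageJ website appears to lack that setting and run at 0.0. That probably lets faint background peaks count as cells, giving one marker per real soma plus extras in between. Downloading the same version again would change nothing, and raising minimum distance only thins out neighbouring peaks, which is why you lose packed neurons.

Tomorrow, look for a threshold field in your ITCN window. If there is none, replace the plug-in with the Santa Barbara version or the other group's copy. Ask for a screenshot of their ITCN window and run the same five TIFFs with their threshold and ROIs. If you can't reach them, restore your original minimum distance and start at 0.1. Your rat images may need a different value, so if counts stay high, try two, four and eight times that, then refine between the best two. Watch the markers as you go. The extras should disappear well before the real somata do.

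If your versions and thresholds already match, the next suspect is preprocessing that they do without thinking to mention it, such as background subtraction, smoothing or applying a contrast adjustment. Have them run one file with the macro recorder open and send you the log and the exact image that went into ITCN. If that image counts correctly on your machine, the difference is in the preparation. If it still counts high, compare ROIs.

Should no threshold separate dim neurons from background, try a median filter of 1 to 2 pixels and rolling ball subtraction with a radius of about two soma diameters, then retune. Cellpose or manual counting of systematically sampled sections would be my fallback. Recount rather than dividing by 1.6, which gives only a rough whole-cochlea estimate because the false detections vary with background and turn.

Tune on two cochleae, including dim and densely packed regions, then lock the settings and validate on the other four. Look for a slope near 1 and counts within about 10% of manual, using a Bland-Altman plot to reveal the bias that correlation hides. Your two manual means agree well, so keep those counts as the reference. Give the plug-in's source and threshold in your methods.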